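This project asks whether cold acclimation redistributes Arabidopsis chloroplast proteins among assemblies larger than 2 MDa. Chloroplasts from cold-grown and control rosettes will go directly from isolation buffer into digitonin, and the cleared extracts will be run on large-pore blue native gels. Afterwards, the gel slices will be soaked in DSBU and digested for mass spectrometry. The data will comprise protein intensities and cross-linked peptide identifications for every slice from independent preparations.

The analysis will follow standard native complexome practice. Digitonin becomes a poor extractant when chloroplasts are cross-linked while intact, and that situation calls for 1% SDS extraction and a Coomassie-free gel with 0.1% SDS in the cathode buffer. Here, DSBU first meets the proteins after extraction and separation, so it cannot affect their release. Digitonin remains appropriate, whereas SDS would break up the still unlinked complexes.

1. We will solubilize equal chlorophyll amounts at the same detergent ratio, keep the extracts cold, and run both growth conditions side by side with the usual Coomassie cathode buffer.
2. We will cut all lanes at matching positions and apply identical cross-linking and digestion conditions to every slice.
3. We will identify proteins and cross-linked peptides, controlling false discoveries separately for proteins and for interprotein links.
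4. We will plot each protein's iBAQ intensity against slice number. Summed intensities will be inspected for loading differences or failed digests before normalization.
5. We will align lanes using well-characterized complexes and estimate apparent masses from native standards. Any estimate beyond the calibrated range will be marked as an extrapolation.
6. We will cluster the profiles and confirm that known subunits, such as those of the photosystems, migrate together before interpreting unfamiliar groups.
7. For each protein, we will divide its intensity in slices above 2 MDa by its intensity across the whole lane. This fraction will be compared between conditions, with independent preparations as replicates and correction for multiple testing.
8. We will treat co-migration as grounds for a candidate interaction and look for interprotein cross-links to support it. Failure to detect a link will not count as evidence that two proteins are separate.

The report will present reproducible shifts alongside total protein abundance, so that altered assembly can be distinguished from a change in amount. Claims about activity will require separate assays.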